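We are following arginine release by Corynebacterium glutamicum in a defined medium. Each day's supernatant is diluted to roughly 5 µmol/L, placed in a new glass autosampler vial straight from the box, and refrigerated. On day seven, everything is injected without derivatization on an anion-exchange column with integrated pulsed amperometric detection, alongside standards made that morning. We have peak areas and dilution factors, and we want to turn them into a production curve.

Start with what makes up the peak. Arginine is barely retained on this column. Unwashed glass gives a signal at almost the same time, probably from released surface material, and the two are integrated together. For true concentration C and storage time t, therefore,

reading ≈ C + b(t),

where b is the vial's signal expressed as arginine. Adsorption would lower the reading, but b raises it and grows with time. Fresh standards can cancel only b(0), leaving your oldest samples most inflated.

Setting C to zero isolates b. Inject pure water from your vials, both fresh and after seven refrigerated days, and convert the areas using standards in polypropylene. Expect roughly half a µmol/L fresh and 2 to 3 after a week, although these sizes rest on little evidence and your vials may differ.

Dividing by C gives a bias of 100 × b/C percent, or about 50% for your oldest samples. Staying below 5% requires C > 20b. If you fail that test, dilute retained supernatant afresh, using polypropylene for samples, standards, and blanks.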